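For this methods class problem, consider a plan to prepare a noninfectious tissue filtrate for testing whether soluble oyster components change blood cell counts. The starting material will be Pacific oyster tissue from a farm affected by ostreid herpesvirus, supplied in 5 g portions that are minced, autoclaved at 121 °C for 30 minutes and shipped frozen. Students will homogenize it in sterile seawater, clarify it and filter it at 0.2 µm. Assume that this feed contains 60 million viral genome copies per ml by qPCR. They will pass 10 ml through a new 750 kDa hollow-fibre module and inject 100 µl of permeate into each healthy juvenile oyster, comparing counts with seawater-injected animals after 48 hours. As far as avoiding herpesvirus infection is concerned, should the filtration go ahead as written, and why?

My first question is whether anything infectious reaches the filter. Ostreid herpesvirus is enveloped and depends on intact proteins and membrane to enter cells. Moist heat at 121 °C for 30 minutes destroys these with a wide margin.

Could the middle of the tissue escape that treatment? That would concern me with a bulky mass, but minced 5 g portions heat through quickly. Freezing and shipping cannot restore infectivity, and sterile seawater and a new module provide no evident route for live virus to return.

The 60 million genome copies per ml sound alarming. However, qPCR counts short stretches of DNA, which can remain amplifiable after the virus is destroyed. The same reading from fresh tissue would mean something quite different. Could injection let naked viral DNA start an infection? That would require essentially intact genomes to enter cells, and autoclaving denatures and fragments such long DNA.

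I might also worry about a defective fibre, since a 0.2 µm filter would not reliably remove herpesvirus and a nominal 750 kDa rating does not guarantee complete retention. That would matter if the module were the barrier against live virus. Here, a leak would pass only material that has already been inactivated.

Finally, the treated oysters may receive viral fragments and heated tissue components that the seawater controls do not. These could alter blood cell counts, which bears on what causes any response, but they cannot establish a herpesvirus infection.

So yes, as far as avoiding infection is concerned, I would go ahead as written. I am highly confident that the permeate will not transmit herpesvirus, because autoclaving has removed that hazard before filtration begins.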